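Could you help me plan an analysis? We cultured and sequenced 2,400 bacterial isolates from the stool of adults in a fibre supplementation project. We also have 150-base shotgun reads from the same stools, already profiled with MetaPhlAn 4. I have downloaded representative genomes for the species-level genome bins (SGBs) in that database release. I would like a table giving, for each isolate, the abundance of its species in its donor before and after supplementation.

First find out what MetaPhlAn calls your isolates. It detects marker genes, so it can report an organism under an SGB other than its nearest by average nucleotide identity (ANI), even with matching databases. A whole bin could then appear absent or inherit another bin's abundances.

1. Run FastANI against the representatives. Provisionally accept best hits above 94% ANI and 30% aligned fraction.
2. Select all failures and random members of every bin, however strong the matches. Three to five per bin is a reasonable but untested start.
3. Simulate 150-base reads from each genome separately with ART, at tenfold coverage.
4. Profile them with the version, database and settings used for the stools.
5. Cross-tabulate the labels and keep agreements. If all tested members receive the same alternative, relabel the whole bin. If results are mixed, profile every member and decide individually.
6. Give ANI failures their MetaPhlAn label, excluding genomes that neither method assigns.

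Record both labels and your choice, then join by donor and the identifier exactly as MetaPhlAn prints it.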